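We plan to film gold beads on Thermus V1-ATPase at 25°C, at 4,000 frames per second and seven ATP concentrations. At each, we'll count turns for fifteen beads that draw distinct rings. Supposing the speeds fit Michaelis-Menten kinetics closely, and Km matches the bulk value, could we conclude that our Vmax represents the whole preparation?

Your beads have to look a certain way before their speed is ever measured. An entry requirement modelled on ideal specimens drops real ones of a particular kind, and the remaining data cannot show what went missing. In mass spectrometry, a search allowing only two uncut sites per peptide never scores the long fragments that dominate a hurried digest, however convincing its matches are.

Here the requirement is the ring. With F1-ATPase, most real rotors can look like blobs, and ring-formers can be slow enough to lower Vmax by roughly a fifth while Km and the fit look normal. Your V1 value might be low too, so that conclusion wouldn't follow.

Track every bead, including a sample without ATP, and compute the two-sided power spectrum of x + iy. Accept beads with excess forward over reverse power, using a threshold that almost no controls pass. Take speed from the peak of that excess, since angle tracking loses turns in noisy traces. Then compare the spectral speeds of ring-formers and other rotors to learn whether V1 shares the bias.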